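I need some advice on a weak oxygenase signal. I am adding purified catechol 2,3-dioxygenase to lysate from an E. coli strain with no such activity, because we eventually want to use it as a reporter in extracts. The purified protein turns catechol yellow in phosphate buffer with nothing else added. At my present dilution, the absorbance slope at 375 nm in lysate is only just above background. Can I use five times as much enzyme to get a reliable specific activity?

Yes, go ahead and increase it. Extra oxygenase can suppress a rate when the enzyme depends on a limited pool of separate partners from the lysate, such as ferredoxin and coupling protein, which the surplus probably ties up. Your protein turns over by itself in buffer. It is a single-component enzyme and draws no partners from the extract, so that concern does not apply.

Run your present amount alongside two, five and ten times as much, keeping lysate, catechol, pH and temperature the same. Use air-saturated buffer and include a cuvette with lysate and catechol but no enzyme. Take the initial linear slope, before catechol or oxygen runs low or the enzyme loses activity, and subtract the blank slope.

Convert the result to product formed per minute using the path length, assay volume and extinction coefficient appropriate to your pH. Then divide by the milligrams of enzyme added. If the fivefold dose gives about five times the corrected rate and is slow enough to record accurately, use it routinely.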